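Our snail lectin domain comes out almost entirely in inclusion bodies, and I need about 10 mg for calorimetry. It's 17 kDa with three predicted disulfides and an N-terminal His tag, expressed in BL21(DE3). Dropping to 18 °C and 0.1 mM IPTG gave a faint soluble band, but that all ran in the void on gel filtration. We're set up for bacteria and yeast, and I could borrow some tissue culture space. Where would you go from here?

I'd secrete it from Pichia. The disulfides are unlikely to form in BL21 cytoplasm, and your soluble material is aggregated, so stop tuning induction.

Check that the domain boundaries include all six cysteines, and look for N-glycosylation sites. Use the alpha-factor leader and a C-terminal His tag, screen about ten clones, and induce at 20 to 25 °C with 0.5% methanol daily for three days. Buffer-exchange the medium before nickel purification.

Meanwhile, try refolding your pellets. Dissolve in 6 M guanidine with DTT, remove the DTT, and dilute to 0.05 mg/mL in cold Tris, pH 8.5, with 0.5 M arginine and 2 mM reduced/0.5 mM oxidized glutathione. Include calcium if it's C-type.

If both fail, use HEK293 secretion. Before scaling up, confirm sugar binding and a clean gel filtration peak.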